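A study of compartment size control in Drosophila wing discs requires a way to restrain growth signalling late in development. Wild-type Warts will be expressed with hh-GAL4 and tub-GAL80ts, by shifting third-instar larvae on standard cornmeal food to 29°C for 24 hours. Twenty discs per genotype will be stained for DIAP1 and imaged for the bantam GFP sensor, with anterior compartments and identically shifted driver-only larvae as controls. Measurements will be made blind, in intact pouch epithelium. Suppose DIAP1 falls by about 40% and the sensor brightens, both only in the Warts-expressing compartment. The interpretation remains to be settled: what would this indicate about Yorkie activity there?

The direction of each readout comes first. Yorkie promotes transcription of both diap1 and the microRNA bantam. The sensor is a constitutively transcribed GFP carrying bantam target sites, so it brightens when bantam activity falls. Lower DIAP1 and higher GFP therefore point the same way, as expected if additional Warts phosphorylates Yorkie and keeps it out of the nucleus.

Warts can also promote apoptosis, and dying cells degrade DIAP1 independently of its transcription. However, measurements are confined to intact pouch epithelium, away from extruded debris, and DIAP1 degradation would not itself relieve repression of a bantam sensor. Slower growth or tighter cell packing could concentrate GFP somewhat, but a general concentration effect would not explain DIAP1 falling in the same cells. Each alternative accounts for only one observation, whereas reduced Yorkie output accounts for both.

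The shift to 29°C changes metabolism and developmental pace as well as releasing GAL4, and GAL4 itself can stress cells. The anterior compartment experiences the same temperature, while identically shifted driver-only larvae capture GAL4 effects, the hh insertion and any natural difference between compartments. Changes confined to the Warts-expressing posterior cannot reasonably be assigned to those factors. Blind measurement of twenty discs per genotype is adequate for an effect of this size.

Timing could matter because GAL80 inactivation, Warts accumulation and turnover of existing bantam all take hours. Such lags would blunt a response at 24 hours, however, and would not create one. They do mean, together with the other inputs controlling DIAP1, that a 40% fall in staining is not a calibrated 40% fall in Yorkie activity.

The result would indicate, with high confidence, that Warts expression has reduced Yorkie's transcriptional activity in the posterior compartment. Two distinct targets, with signals moving in opposite directions as predicted, are sufficient for that conclusion. The study can adopt this induction as its means of restraining growth signalling late in development, without further controls.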